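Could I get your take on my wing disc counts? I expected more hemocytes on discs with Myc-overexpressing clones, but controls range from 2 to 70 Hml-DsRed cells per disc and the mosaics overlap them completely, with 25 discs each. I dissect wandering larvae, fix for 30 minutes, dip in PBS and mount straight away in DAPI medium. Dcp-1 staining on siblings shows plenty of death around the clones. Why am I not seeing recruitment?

My best bet is that loosely attached hemocytes are masking any recruitment. Many stick to any disc, and one dip removes few. That could easily give 2 to 70 in controls. Recruited cells seem to grip more tightly, so washing can reveal them.

1. Calibrate your washes first. Dissect each larva in a fresh drop, fix as usual, and mount both genotypes after zero to five 10 minute washes in PBS with 0.1% Tween-20, rotating gently. Three or four is a good starting point. Avoid hard shaking, which also strips recruited cells. This may not work in every lab, so include wounded discs as a positive control and check that they keep cells while control counts fall and tighten. Greater loss from controls is expected. Then hold that protocol constant for fresh samples and report wash-resistant hemocytes per disc.

2. Check whether staging explains the remaining spread, since hemocytes become more adhesive and disperse near pupariation. Use 4 hour egg collections and uncrowded vials, and dissect just before wandering.

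3. Look for local recruitment that totals would hide. In your existing discs, score hemocytes within about 20 µm of clones, normalized to area, against equivalent regions in controls. Measure their nuclear areas too, as recruited cells tend to flatten. Next time, add Dcp-1 to the same discs, because hemocytes containing corpses are more convincing than ones lying nearby.

If calibrated preps still show no difference, use NimC1 staining to catch cells with weak Hml expression, checking that the extra washes don't strip the discs. Should wounds attract hemocytes while clones don't, believe the negative. Epithelial neighbors can engulf losers, so abundant death needn't bring extra hemocytes.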